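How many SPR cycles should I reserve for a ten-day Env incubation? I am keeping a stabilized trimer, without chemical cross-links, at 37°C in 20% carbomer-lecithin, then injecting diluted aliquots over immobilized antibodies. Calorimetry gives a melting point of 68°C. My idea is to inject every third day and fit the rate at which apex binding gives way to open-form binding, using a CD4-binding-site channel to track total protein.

Three days at 37°C in that adjuvant can be enough for a thermostable, unfixed trimer to lose every detectable trace of antibody binding. Your first incubated aliquot could already be blank. Saponin complexes are gentler, with something like half the binding surviving a week.

Reserve cycles for 0, 2, 6, 12, 24, 48 and 72 hours, plus matching adjuvant blanks, and keep the late samples as concentrated as practical.

Drop the assumption that closed protein converts into measurable open protein. Apex and CD4-binding-site responses collapse together, so the latter cannot track total protein, and the open-form channel may never rise. Plot that channel directly. For the other two, plot 100 × response / untreated starting response, staying in the linear range.

The evidence comes from interferometry and gels on a handful of trimers, so check your own aliquots by native gel for smearing and band loss. If you suspect the adjuvant is merely disturbing the chip, incubate glutaraldehyde-fixed trimer in parallel. Its continued binding would argue against that explanation.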